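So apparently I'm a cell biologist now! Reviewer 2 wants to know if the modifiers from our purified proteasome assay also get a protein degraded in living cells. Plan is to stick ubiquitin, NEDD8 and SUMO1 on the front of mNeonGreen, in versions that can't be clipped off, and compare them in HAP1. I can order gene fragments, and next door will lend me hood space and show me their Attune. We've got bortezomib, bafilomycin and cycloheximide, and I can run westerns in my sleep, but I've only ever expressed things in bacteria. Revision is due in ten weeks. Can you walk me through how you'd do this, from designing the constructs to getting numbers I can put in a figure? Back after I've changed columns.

I'd transfect transiently and measure green/red ratios on the Attune, with mCherry correcting for DNA uptake.

1. In weeks 1 to 3, clone modifier-mNeonGreen fusions into an EF1α vector with IRES-mCherry. End each modifier just before its diglycine to prevent clipping, then add a spacer such as ASGSASGS, since directly attached NEDD8 can leave GFP nearly dark in mammalian cells and might affect mNeonGreen too. Keep spacers and an HA tag identical. Include unfused mNeonGreen and, as your positive control, ubiquitin G76V. Make sequenced, endotoxin-free preps.
2. Meanwhile, learn to grow HAP1 in IMDM with 10% serum, splitting every two or three days before 75% confluence.
3. In week 4, try 24-well transfections with 500 ng DNA and a lipid reagent. Blot for HA to confirm the fusions stay intact. Run matched flow and blots with and without bortezomib: if a fusion gains severalfold less fluorescence per unit of added protein than ubiquitin G76V, compare the modifiers by blot. If under about 10% turn red, electroporate.
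4. In weeks 5 to 7, run three independent transfections. After 24 hours, give DMSO, 100 nM bortezomib or 100 nM bafilomycin for six hours. Collect 10,000 live, single, red cells, bringing untransfected and single-color controls.
5. Plot each replicate's median green/red ratio relative to unfused mNeonGreen. A low ratio rescued by bortezomib supports proteasomal degradation. Verify any lack of rescue by blot, especially with bafilomycin.
6. Confirm by blotting a 100 µg/mL cycloheximide chase at 0, 1, 2, 4 and 6 hours, with and without bortezomib.

Ask next door for their vector and a growing flask today, since sourcing cells could eat your spare weeks.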